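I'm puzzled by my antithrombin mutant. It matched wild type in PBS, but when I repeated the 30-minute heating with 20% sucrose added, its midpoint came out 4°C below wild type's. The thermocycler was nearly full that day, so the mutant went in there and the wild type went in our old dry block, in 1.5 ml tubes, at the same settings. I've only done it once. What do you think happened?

Most likely the two heaters made the difference. A 1.5 ml tube in a dry block warms more slowly than a PCR tube in a thermocycler, and an old block may also run cool. Your wild type probably got less heat, which would make its midpoint look higher.

I'd repeat it this way:

- Run both proteins together in the thermocycler, with and without sucrose, using identical PCR tubes, matched concentrations and equal volumes, say 50 µl.
- Use steps of about 2°C around the midpoints for 30 minutes, with the heated lid on. Extend the range upward, since sucrose usually stabilizes proteins.
- Use one sucrose stock, mix thoroughly, cool everything identically, and do three independent runs.

If the gap disappears, discard the split comparison. To confirm the cause, run wild type in both heaters, or put a thermocouple in a dummy tube in each.

If the gap persists only in sucrose, the mutant may really gain less stabilization. Heated antithrombin can form both polymers and latent monomer, so a native gel would then be useful, especially as activity and solubility assays count those forms differently.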